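It is tempting to read a protein-to-dextran ratio of one at a worm embryo's division spindle as no enrichment. But dextran, the supposedly passive tracer, also concentrates there, for unexplained reasons. Both signals may simply have risen together.

Similarly, the inhibitor CLR01 can look feeble beside its control analogue, CLR03, which at higher doses somehow damages serum-free fibroblasts and lowers their signal. The shared pattern is a reference that moves in the direction of the effect being sought.

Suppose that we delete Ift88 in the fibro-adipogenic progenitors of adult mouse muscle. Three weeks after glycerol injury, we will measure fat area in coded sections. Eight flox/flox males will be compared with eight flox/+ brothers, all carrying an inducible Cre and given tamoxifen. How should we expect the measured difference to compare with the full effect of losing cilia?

Both groups are altered, and whatever change they share will cancel.

| Reference | Its own activity | What is obscured |
|---|---|---|
| Dextran | Accumulates | Enrichment |
| CLR03 | Harms cells | Inhibition |
| Flox/+ mice | May lose some cilia | Change in fat |

Suspect an underestimate, which could make cilia seem irrelevant. In the neighbouring muscle stem cells, single-allele Ift88 deletion can reduce ciliation and regeneration, so heterozygous controls conceal part of the knockout effect. That doesn't establish the same for these progenitors. Use tamoxifen-treated, Cre-positive +/+ brothers as controls, and measure fat and percentage ciliation separately in all three genotypes. Intermediate values would mark the heterozygotes as a partial-loss group here too.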